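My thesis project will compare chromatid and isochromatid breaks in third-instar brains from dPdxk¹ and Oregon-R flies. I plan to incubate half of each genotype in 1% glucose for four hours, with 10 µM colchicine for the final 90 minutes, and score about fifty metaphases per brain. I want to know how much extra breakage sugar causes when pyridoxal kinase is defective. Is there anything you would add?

Stain parallel brains from every group for tubulin, because in glucose about two fifths of mutant mitotic cells keep spindles despite that colchicine treatment. If yours do, give all groups 1.7 mM tyrosine for the full four hours. Save pyridoxal phosphate for rescue controls, since it improves arrest but suppresses the breaks you want to count.

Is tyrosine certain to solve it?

No. It roughly halves resistance, so some spindles will remain, and the evidence that it leaves breakage unchanged is limited. Use it if spindles survive, and confirm similar breakage in brains without it.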